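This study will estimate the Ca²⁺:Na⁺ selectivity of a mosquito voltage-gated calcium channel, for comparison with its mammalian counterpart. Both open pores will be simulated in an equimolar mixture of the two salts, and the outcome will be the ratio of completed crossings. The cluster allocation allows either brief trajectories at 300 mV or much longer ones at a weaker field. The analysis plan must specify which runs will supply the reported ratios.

We will count crossings in long runs near 100 mV, with effective voltage matched between the channels. In a charge-scaled CaV1 model, going from 100 to 200 mV reduces a calcium preference of tens to one to about parity, so faster sampling can erase the outcome. Our pores may have other thresholds. Each ratio will carry a confidence interval and be reported as specific to its voltage, not as physiological. We will use 300 mV runs only if they reproduce that channel's 100 mV ratio within narrow intervals.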